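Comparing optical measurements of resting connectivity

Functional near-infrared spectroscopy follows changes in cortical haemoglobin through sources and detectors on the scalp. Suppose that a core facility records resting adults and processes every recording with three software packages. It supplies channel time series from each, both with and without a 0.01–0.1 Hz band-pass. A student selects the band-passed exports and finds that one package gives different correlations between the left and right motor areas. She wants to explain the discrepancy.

The natural response is to compare the packages' documented methods, such as motion correction. This assumes that every listed step actually ran, which an export label cannot establish. The ABIDE fMRI collection, for instance, contains "filtered" NIAK series that equal the unfiltered ones, alongside three properly band-passed pipelines. A similar omission in optical data would leave pulse and breathing signals in one package's correlations.

Begin with the files themselves. For each package, pair the two exports of every recording, using the same channels and haemoglobin measure. Find the largest absolute difference between corresponding samples. If it is zero, selecting the filter had no effect.

Next, calculate power spectra at the exports' actual sampling rate. Identical files might both have been filtered, and the spectrum settles the question. A working filter strongly attenuates power above 0.1 Hz, including the cardiac peak near 1 Hz. The low end is less informative, because detrending also removes slow changes. If all packages show matching filters, move directly to testing their other differences.

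Otherwise, apply a single filter to all the unfiltered exports. Transform the correlations with z = arctanh(r), and calculate each person's gap between packages for the motor connections. The original gap minus the matched gap estimates the contribution of unequal filtering. In fMRI this contribution appears modest, but that expectation may not transfer to optical recordings, so it must be measured.

Then examine network structure with the channel grouping held fixed. Subtract the average correlation between networks from the average within them. Before interpreting a value close to zero, confirm channel order and probe positions.

The report should give any verified mismatch first, followed by its contribution and the surviving gap. Motion correction and other documented choices are candidates for that remainder, and each needs to be varied separately. Repeat the checks whenever the facility issues new exports.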